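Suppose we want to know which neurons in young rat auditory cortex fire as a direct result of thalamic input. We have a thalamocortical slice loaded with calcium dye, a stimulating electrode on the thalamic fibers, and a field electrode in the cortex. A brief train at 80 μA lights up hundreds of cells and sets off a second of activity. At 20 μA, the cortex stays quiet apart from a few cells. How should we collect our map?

The weak stimulus is tempting, but network bursts, called UP states, often start at lower currents than short-latency spiking does. Staying beneath them loses the cells you want. Instead, find a current that reliably evokes UP states in normal ACSF but none in high-divalent ACSF (4 mM CaCl₂, 4.2 mM MgCl₂, no phosphate or sulfate). Confirm that the early field potential is preserved, then map in that solution, remembering that it raises spike threshold. Evidence for this ordering is thin and comes from mice, so check your rats with an intensity series.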